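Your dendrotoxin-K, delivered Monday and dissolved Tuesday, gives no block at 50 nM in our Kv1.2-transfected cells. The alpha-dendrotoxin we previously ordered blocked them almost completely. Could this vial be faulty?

The vial is probably fine, as this is the expected result on Kv1.2. Dendrotoxin-K is highly selective for channels containing Kv1.1, whereas alpha-dendrotoxin blocks Kv1.1, Kv1.2 and Kv1.6. Cells expressing only Kv1.2 should show little or no block at 50 nM, so I would not use up material trying higher concentrations.

To reproduce your earlier result, go back to alpha-dendrotoxin at 10 to 50 nM, or 100 nM for near-complete block. Dilute it on the day in external solution containing 0.1% BSA to limit losses to tubing, and allow about five minutes for the effect to settle. If you need to distinguish Kv1.2 from Kv1.1, tityustoxin-K alpha at around 10 to 100 nM is a better choice. Meanwhile, 1 to 5 mM 4-AP will serve as a nonselective positive control.

If you want to verify this vial, apply 10 nM to cells expressing Kv1.1, where it should block most of the current. Failure there would justify contacting us with the lot number and traces.

Tuesday's stock is worth keeping, frozen in single-use aliquots in low-binding tubes at -20 °C or below. It makes a useful negative control for your Kv1.2 cells and will also block heteromeric channels if you later coexpress Kv1.1.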